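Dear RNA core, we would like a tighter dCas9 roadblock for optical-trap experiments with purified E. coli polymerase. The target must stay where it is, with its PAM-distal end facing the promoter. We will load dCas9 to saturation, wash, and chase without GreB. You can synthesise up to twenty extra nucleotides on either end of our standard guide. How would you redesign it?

Empty targets are the usual suspect in a leaky block, but saturating loading takes care of those.

Your design has to reinforce a pairing that fails from one end. An addition there can work either way. If it fastens to something, there is more to undo, but if it hangs free, it probably helps the unravelling along. Your polymerase dislodges the guide from the 5′ end, so arbitrary sequence placed there as a bumper would let more through, and you might abandon extensions as useless.

An unpaired 5′ tail weakens this block, so we would add only six or seven nucleotides, as an inverted repeat that pairs with the displaced DNA strand and bridges the bubble. Expect read-through to fall from around 40% to around 10%. We'll also supply the unmodified guide and one with a noncomplementary tail of equal length. Chase all three for the same time. When you unzip the bridged complex, most traces should lack the PAM-distal force dip.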